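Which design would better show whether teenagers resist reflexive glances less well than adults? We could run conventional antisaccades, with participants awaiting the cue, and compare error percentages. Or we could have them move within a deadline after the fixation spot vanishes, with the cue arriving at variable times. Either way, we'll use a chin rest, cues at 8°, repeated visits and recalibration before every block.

**Best answer:** Many people would worry about fidgety teenagers degrading the tracking, but your chin rest and recalibration should cover that.

The larger issue is that one design lets participants choose how long to process the evidence. Wherever accuracy depends on elapsed time, an overall score then reflects that choice as well as ability.

Adults who hold back could thus seem better at suppressing glances, while teenagers who occasionally lose the rule could seem more reflexive. Sorting errors by latency won't settle it. Without urgency, reflex-like errors often arrive at 160–250 ms, and their timing alone cannot prove their cause.

Take the second design, and analyse it by processing time. Use fixation offset as the go signal, unpredictable gaps of 0–350 ms before the cue, and a deadline 450 ms after offset. Collect several thousand trials each, fast guesses included, and plot accuracy against saccade onset minus cue onset. Under urgency, capture can drive accuracy below chance near 100 ms. Not every lab gets the same pattern, so pilot for it in both ages. Compare when the curves climb back to 75% correct, and count lapses only where each group levels off. If either is still rising at 300 ms, extend the deadline and sample later.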